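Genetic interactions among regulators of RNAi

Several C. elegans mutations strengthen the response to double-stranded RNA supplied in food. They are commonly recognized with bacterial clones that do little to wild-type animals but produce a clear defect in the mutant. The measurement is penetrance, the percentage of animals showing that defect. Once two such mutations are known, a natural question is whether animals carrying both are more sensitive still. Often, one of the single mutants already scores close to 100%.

To expose a further increase, the experimenter lowers the dose by blending the RNAi culture with bacteria carrying empty vector. The reduction needed can be surprisingly small. A visible defect probably appears only once knockdown passes a threshold, and clones chosen for their feeble action in wild type may carry even a sensitive mutant just beyond it. With a clone such as cel-1, a mere 1.5-fold dilution can take a hypersensitive strain from almost universal arrest to almost none. The customary logarithmic series therefore risks placing every diluted sample beneath the informative range.

The pilot should instead be concentrated between half and full strength. Cultures are brought to equal density and combined so that the RNAi culture forms 100%, 85%, 75%, 67% and 50% of the total volume. These mixtures are fed to the more sensitive single mutant and, where resources permit, to a double.

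The working dose is the strongest one that gives approximately 5–20% penetrance in the single mutant. A baseline so near the floor is acceptable because the change being sought is upward. Where the response falls away between consecutive mixtures, one either interpolates another or tests the doubles on the weaker of the pair. Greater dilution is called for only when penetrance remains high at half strength.

Each double is then scored alongside both parents on a single batch of plates, as minor variations in dose have large effects on a steep curve. Every genotype also receives vector alone, and high temperatures are avoided because they arrest many synMuv B mutants. Uniformly minimal or maximal scores mean that the dose must be revised. Any enhancement should be verified with a second, naturally weak clone, and it argues for separate pathways only when both mutations are null.

These ranges have a narrow empirical basis and may vary with strain and induction, so each laboratory needs its own pilot. For potent clones that fully affect wild type, a wide series remains appropriate.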